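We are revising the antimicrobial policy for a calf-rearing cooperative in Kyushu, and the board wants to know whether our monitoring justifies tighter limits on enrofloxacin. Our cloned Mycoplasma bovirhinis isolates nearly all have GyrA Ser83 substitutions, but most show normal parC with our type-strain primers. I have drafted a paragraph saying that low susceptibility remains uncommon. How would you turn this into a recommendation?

Hold that paragraph until you have read parC′. This divergent homolog is common in Japan and often carries the Ser80 change while ordinary parC looks normal, so your reassuring figure may be much too low.

Return to every isolate with separate reactions for gyrA, parC and parC′. Recount as having low susceptibility those combining a Ser83 substitution in GyrA with a Ser80 substitution in either homolog. Confirm a subset by susceptibility testing, including parC′-only mutants, because the evidence is associative. Base your recommendation on that count, explaining that it does not predict cure.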